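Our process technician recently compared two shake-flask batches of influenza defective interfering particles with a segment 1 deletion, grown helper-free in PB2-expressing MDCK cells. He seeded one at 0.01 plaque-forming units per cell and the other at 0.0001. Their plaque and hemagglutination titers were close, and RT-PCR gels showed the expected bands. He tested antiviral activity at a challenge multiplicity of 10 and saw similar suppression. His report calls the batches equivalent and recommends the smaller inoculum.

None of these checks establishes equivalence. With PB2 provided by the cells, particles missing the deleted segment still contribute to both titers. Sparse seeding probably lets them multiply, since few cells receive a second particle that restores the segment. The gel shows only that some particles carry it, and the heavy challenge can mask a potency gap exceeding tenfold.

He should first repeat the interference test in ordinary MDCK cells at a challenge multiplicity of 0.01, counting released virus by plaques on non-complementing cells. He should also run replicate RT-qPCR on released particles with a primer spanning the deletion, dividing those copies by the mean for segments 5 and 8. A lower ratio with concordant references points to segment loss.

Before recommending an inoculum, he should compare tenfold steps from 0.1 to 0.0001, each collected at its plaque peak, and choose on interference, backed by RNA and titer together. The supporting evidence comes from one construct and cell line, so he should confirm his choice with independent batches.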